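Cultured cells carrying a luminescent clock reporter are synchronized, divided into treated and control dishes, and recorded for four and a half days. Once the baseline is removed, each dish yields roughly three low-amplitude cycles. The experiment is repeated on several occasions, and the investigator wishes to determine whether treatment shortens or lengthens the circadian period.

Period is inferred from recurring features, whose timing reflects both the clock and the waveform. For three occurrences, the mean interval is (t₃ − t₁)/2. If changing shape displaces the third by δ relative to the first, the estimate becomes τ + δ/2.

Now suppose treatment merely widens the last hump, so that it rises two hours earlier and falls two hours later. Rising crossings indicate a period one hour shorter, falling crossings indicate one hour longer, and peaks indicate nothing. Replication reduces noise but preserves shared bias, so both false effects can become significant.

A real period change, however, moves all features in the same direction. It follows that several should be compared. Over one window, calculate each dish's mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings, and fit y = A·exp(−kt)·cos(2πt/τ + φ). Another sinusoidal fit adds little because it assumes the same shape. Test each of the five separately with 10,000 within-experiment permutations and Bonferroni correction.

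Agreement supports a direction, a lone effect is tentative, and significant opposition leaves the question open. Evidence on how often reversals occur is thin, so verify with a second reporter.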